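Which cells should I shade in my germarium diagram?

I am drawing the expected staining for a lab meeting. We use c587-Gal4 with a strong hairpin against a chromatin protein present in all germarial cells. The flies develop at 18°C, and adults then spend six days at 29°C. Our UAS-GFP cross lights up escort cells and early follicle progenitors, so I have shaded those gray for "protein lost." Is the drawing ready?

Shade the cap cells too, and label them "reduced or undetectable." With c587, RNAi can deplete them despite their lack of visible GFP, even after rearing at 18°C. A little Gal4 probably makes enough hairpin to silence the gene, and larval expression may contribute. Leave germ cells unshaded, and mark the terminal filament "presumably retained, unverified." The evidence is qualitative and covers few targets, and a stable protein might persist. Check by staining on your exact schedule and comparing knockdown cap cells with control cap cells.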